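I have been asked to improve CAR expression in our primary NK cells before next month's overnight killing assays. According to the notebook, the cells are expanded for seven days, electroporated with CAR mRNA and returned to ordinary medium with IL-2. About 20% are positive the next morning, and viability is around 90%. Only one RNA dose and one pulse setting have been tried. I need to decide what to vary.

The usual move is to raise the dose, which can waste material when something else limits entry. With BaEV lentivirus, thin medium is such a limit, and I would thicken it to about 3 centipoise with methylcellulose for 24 hours. Our mRNA, though, enters through pores made by an electric pulse. There is no viral particle binding a receptor, so that reasoning does not apply. I will titrate the RNA, try several pulse settings in the recommended buffer, and keep whichever combination gives the most viable CAR-positive cells.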